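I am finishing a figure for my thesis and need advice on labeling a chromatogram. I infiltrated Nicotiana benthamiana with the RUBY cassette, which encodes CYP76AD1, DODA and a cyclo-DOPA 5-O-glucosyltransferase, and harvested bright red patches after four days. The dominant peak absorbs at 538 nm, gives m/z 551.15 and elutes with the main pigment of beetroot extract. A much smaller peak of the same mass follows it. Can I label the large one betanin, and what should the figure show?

Yes, label it betanin. The name becomes doubtful when these leaves express CYP76AD1 and DODA without a glucosyltransferase. A host enzyme then probably adds glucose at position 6, making gomphrenin I, which looks the same by mass and absorbance and has to be distinguished using both standards. Your cassette supplies its own 5-O-glucosyltransferase, so betanin is the expected product, and your beetroot match supports that reading.

For the figure, stack the 538 nm traces of infiltrated leaf, uninfiltrated leaf and beetroot on one time axis. Use runs made under the same conditions, and keep the two leaf traces on the same vertical scale. Add the extracted ion trace for m/z 551.15, with the main peak's absorbance spectrum as an inset.

Compare the small following peak with isobetanin in the beetroot trace, and label it accordingly if they align. In the legend, give the column, gradient and harvest day, and state that the assignments rest on mass, absorbance and coelution with beetroot pigments.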